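Dear colleague,

To build proteins with extra kinds of amino acid, biochemists assign synonymous codons to separately loaded transfer RNAs. Yet natural transfer RNAs can capture codons meant for laboratory-made ones, probably helped by their chemical modifications. Wherever two candidates can take one assignment, an advantage to either depresses the other's apparent contribution.

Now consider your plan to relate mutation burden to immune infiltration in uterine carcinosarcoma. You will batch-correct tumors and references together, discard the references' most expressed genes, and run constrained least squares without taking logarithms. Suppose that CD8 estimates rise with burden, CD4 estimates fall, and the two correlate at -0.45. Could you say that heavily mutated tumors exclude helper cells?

Your candidates are the two similar references, and their contested codon is the expression common to all T cells. The advantage here is mathematical: squared error rewards whichever profile better fits an enormous gene. Your missing helper cells might simply have been credited to CD8.

A few signature genes, ordinary in the references but extreme in tumors, can survive trimming and drive r to -0.3 or below. Before you interpret the subsets or add them together, identify the highest signature gene in each tumor. Remove their union from all the data, refit, and repeat until r exceeds -0.3. Then revisit mutation burden, checking against subset staining, since crossing that threshold doesn't prove accuracy.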